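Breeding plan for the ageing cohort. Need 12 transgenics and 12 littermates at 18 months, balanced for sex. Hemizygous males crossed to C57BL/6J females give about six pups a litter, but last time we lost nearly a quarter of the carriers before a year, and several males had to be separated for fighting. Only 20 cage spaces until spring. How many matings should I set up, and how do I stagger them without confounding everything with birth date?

I'd set up ten females as five trios, all in the same week. One synchronised round should fit your space and largely removes the birth date problem.

Allowing for 35 to 40% carrier loss by 18 months, aim to enrol ten carriers and eight non-carriers of each sex. If eight females deliver, you'll get about 48 pups, or 12 of each sex and genotype, although chance could leave one group short.

1. Use females aged 8 to 12 weeks and proven males where possible. Adding male bedding three days before pairing helps synchronise oestrus.
2. Remove the males after two weeks and separate pregnant females. Ten maternal cages plus five sires puts you at 15 spaces.
3. Genotype at 10 to 14 days, so you only wean into the cohort what you need. Take both genotypes from every litter where possible.
4. Retire surplus breeders at weaning. House the 18 females in four or five cages and the 18 males in about six, mixing genotypes. That leaves roughly nine spaces for separations and a top-up.
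5. If either sex has fewer than nine carriers, re-mate three or four dams straight away, and enrol non-carriers from those litters too.

If you need to spread out the final testing, use two waves of five females about four weeks apart. Include both sexes and genotypes in each, collect at the same age, and include wave and litter in the analysis.

To limit fighting, form male groups at weaning, never regroup adults, and transfer clean, used nesting material at cage changes. Record single housing, since it can affect behaviour and pathology.

Check when last year's carriers died, too. Some APP lines, notably Tg2576, survive worse as they are backcrossed to C57BL/6. If that's your line, B6SJL F1 females may help, but they change the background and introduce a retinal degeneration allele, so I'd only switch if comparability with earlier cohorts isn't essential.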